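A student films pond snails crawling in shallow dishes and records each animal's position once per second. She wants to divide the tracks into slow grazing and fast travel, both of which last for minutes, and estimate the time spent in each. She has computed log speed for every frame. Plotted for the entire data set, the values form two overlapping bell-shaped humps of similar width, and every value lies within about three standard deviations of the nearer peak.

**1. What is the usual approach, and how can it fail?**

The usual approach is a hidden Markov model with Gaussian emissions. Its weakness is that a Gaussian treats a value far from both state means as overwhelming evidence for one of them. A single wild frame can then force a switch and cut a bout apart, even after a log transform. Such data call for Student's t emissions, a shared covariance and a fixed switching penalty.

**2. Do the snail tracks have that problem?**

They do not. The failure requires outliers, and every frame here sits within the ordinary spread of a bell-shaped hump. Gaussians describe these measurements well, so heavier tails would add little.

**3. How should she obtain the time budget?**

She should fit an ordinary two-state Gaussian model to log speed, starting the means at the two peaks. She alternates forward-backward with updates of the means, variances and transition probabilities until the likelihood settles. Averaging each state's posterior probability over a snail's frames gives its fraction of time in that state.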